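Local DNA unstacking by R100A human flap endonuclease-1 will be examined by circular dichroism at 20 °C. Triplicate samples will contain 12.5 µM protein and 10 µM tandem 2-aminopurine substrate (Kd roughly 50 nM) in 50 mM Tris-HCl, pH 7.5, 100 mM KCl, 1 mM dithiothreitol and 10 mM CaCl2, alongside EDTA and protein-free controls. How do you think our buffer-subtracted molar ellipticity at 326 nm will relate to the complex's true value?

The measured ellipticity is a population average, so the first concern is whether unbound, still stacked DNA could make R100A appear poor at unstacking. With 12.5 µM protein, 10 µM DNA and a Kd of 0.05 µM, the binding quadratic gives about 9.8 µM complex and 0.18 µM free DNA, or 98% occupancy. Even tenfold weaker binding would leave about 88% bound, and a protein stock that was only 80% active would give about 93%. Leaving a quarter of the DNA free would take a Kd near 1.7 µM, over thirty times the stated value.

A second concern is cleavage during the scans, since enzyme is in excess and a single turnover would consume the substrate. However, calcium supports binding without supporting appreciable hydrolysis, and at 10 mM it should outnumber trace magnesium by roughly a thousandfold or more. Loss of Arg100 also severely impairs catalysis, so the substrate should comfortably outlast a measurement of tens of minutes.

Finally, buffer subtraction leaves any optical contribution from the protein in place. Aromatic residues and ordinary bases absorb very little at 326 nm, however, so the signal there belongs essentially to the 2-aminopurine pair. At 20 µM, these bases give an absorbance of roughly 0.1 or less in a 1 cm cell, far too little to starve the detector. Their ellipticity will be small, roughly a millidegree or less, so baseline uncertainty of a few hundredths of a millidegree probably outweighs the free DNA contribution.

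The buffer-subtracted molar ellipticity should therefore match the complex's true value within ordinary measurement and concentration error. Free DNA will shift it toward the protein-free value by only about 2% of the difference between the two states. Comparisons with the EDTA and protein-free controls can be read as differences in local stacking, as planned.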